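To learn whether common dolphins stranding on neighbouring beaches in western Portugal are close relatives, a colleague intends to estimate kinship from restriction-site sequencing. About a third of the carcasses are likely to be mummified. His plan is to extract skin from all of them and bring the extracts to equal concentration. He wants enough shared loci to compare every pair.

Most people would start with skin for its higher yield and purity, but broken DNA loses the shared loci that kinship estimates need. Equalising concentrations cannot fix that. From mummified dolphins, frozen muscle comes out less fragmented, though processing may play a part. He should bank generous portions at −20 °C. Findings vary by lab, so he should first run both tissues from a few carcasses through matched digestions, a gel and a long cetacean-specific PCR. Unless skin wins, he should use muscle and admit extracts by measured length.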